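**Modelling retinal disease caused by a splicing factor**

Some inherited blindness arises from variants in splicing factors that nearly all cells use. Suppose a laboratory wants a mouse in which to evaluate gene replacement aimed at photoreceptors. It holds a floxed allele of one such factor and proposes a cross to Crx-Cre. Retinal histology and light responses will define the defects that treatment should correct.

A model for photoreceptor treatment can mislead if some of its damage starts elsewhere. The name Crx-Cre gives no protection against this, because it covers two lines. The 12-kb transgene deletes in pigment epithelium as well as photoreceptors, whereas the 219-kb BAC transgene acts in neural retina with no detectable epithelial recombination.

The consequences are known for cytosolic HSP90. Mice without HSP90α develop retinal whorls and grow poorly when the 12-kb line removes HSP90β. When the BAC line removes it, growth and early lamination are preserved, although most outer segments fail to appear. An equivalent difference isn't established for splicing factors, but the epithelium also needs splicing, so BAC-Crx-Cre is the default.

Confirm the construct before breeding. Then stain retinal sections for the factor, since inner retinal protein can disguise its loss in a whole-tissue blot. Inspect young animals, starting around postnatal day 9, to separate abnormal development from degeneration. Choose the treatment endpoints from the defects in these verified BAC animals.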